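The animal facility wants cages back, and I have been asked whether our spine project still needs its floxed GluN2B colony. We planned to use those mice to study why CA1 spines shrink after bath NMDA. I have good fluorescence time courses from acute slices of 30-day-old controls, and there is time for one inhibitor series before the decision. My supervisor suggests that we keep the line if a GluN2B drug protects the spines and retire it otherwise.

That rule could cost us the colony for nothing if I choose Ro 25-6981. Shrinkage relies on agonist binding to GluN2B and needs no ion flow, so it survives this allosteric drug even when current drops by half. I need conantokin-G, which competes for the glutamate site.

I'll start 2 µM peptide or vehicle 40 minutes ahead of recording and maintain it throughout. Each slice gets a 30-minute baseline, 20 µM NMDA for 3 minutes, and another hour of imaging. After dropping runs with over 7% fitted baseline drift, I'll compare corrected spine fluorescence relative to baseline at 50–60 minutes, beginning with eight or nine animals per arm. If GluN2B is required, most of the loss should disappear.

Before accepting a negative answer, I'll make sure the peptide removes roughly two-thirds of the isolated NMDA receptor field potential. A positive answer means we keep the mice, because the peptide's selectivity remains partly uncertain and deletion is the stronger test. Until then, I'll ask the facility to hold the cages.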